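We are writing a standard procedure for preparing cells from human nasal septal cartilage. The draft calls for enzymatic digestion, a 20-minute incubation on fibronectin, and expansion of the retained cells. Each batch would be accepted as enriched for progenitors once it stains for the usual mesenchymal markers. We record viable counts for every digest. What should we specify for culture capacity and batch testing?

Build the procedure around retaining about half the digest. Estimates based on joint cartilage or progenitor frequency can fall short about fivefold or fiftyfold.

For capacity, specify expected area = 0.55 × viable input ÷ seeding density. Donors may range from 0.35 to 0.70, so purchase using 0.70. Record actual yield by subtracting the combined supernatant and wash count from the input, with a microscope count to catch handling losses.

Remove the marker acceptance rule. Culture itself raises CD44 and CD90, so retained, unattached and unsorted cells would probably all pass, and they also grow alike. Stain before and after culture to see this.

Validate the step by carrying all three populations to the same passage and measuring matrix in three-dimensional culture. Add both type I and type II collagen, for which findings conflict, and bone, fat and cartilage induction, since unattached cells may or may not be multipotent.

Retained cells have not demonstrated better matrix than unsorted cells, so consider dropping the step. Because support is limited and results differ among laboratories, validate with several of your own donors first.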